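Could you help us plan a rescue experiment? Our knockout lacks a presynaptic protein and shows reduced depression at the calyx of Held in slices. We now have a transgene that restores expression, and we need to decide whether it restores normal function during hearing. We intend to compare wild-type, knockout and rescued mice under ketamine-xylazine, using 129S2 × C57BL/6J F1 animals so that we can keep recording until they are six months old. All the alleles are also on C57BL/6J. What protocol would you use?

Change the breeding first. Those hybrids have roughly double the spontaneous firing of C57BL/6J and show hardly any sound-evoked depression, probably because ongoing activity has already depleted the terminal. All three groups could look alike whether or not your transgene works.

1. Produce littermates on pure C57BL/6J and record at 30–60 days. High-frequency hearing can still be normal then, but verify it with auditory brainstem responses.

2. Measure every cell's firing in silence. Cells below 20 Hz will tell you most. Expect to record two or three cells for each one that qualifies, and breed accordingly.

3. Play 400 ms broadband bursts at 80 dB SPL, which should sustain about 150 Hz. Add a second burst after 40–1280 ms to follow recovery, using 4 s sweeps.

4. Take the extracellular EPSP's maximum rate of rise as strength, since its peak runs into the spike. Divide the average over the final 50 ms of the first burst by the pre-sound average.

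5. Run wild types first. Quiet cells should settle around 60% of baseline, and recovery should have a time constant of about 200 ms. Do this before committing the whole colony, because the strain recommendation comes from limited evidence on one cross and its mechanism is inferred.

6. Graph each cell's ratio against its spontaneous rate. Expect approximately (1 + fτ × spontaneous rate) / (1 + fτ × evoked rate), where f is the fraction depleted per spike and τ is the recovery time constant. Compare groups separately on either side of 20 Hz, since pooling can substantially shrink a real difference.

7. Check that spontaneous and evoked rates are similar across groups. A transgene that merely lowered resting activity could look like a rescue.

Conclude that function is restored only if quiet knockout cells differ from quiet wild-type cells and the transgene closes that gap at comparable firing rates.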